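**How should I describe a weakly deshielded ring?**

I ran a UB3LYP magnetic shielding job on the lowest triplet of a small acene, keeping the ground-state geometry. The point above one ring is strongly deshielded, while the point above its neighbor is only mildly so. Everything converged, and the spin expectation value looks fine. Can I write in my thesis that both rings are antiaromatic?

**Best answer:** The mild one may be nonaromatic. Even without appreciable spin contamination, UB3LYP overshoots full π-space CASSCF by around 10–30 ppm in these triplets. That refers to NICS(1)zz, the negative of the perpendicular orbital shielding 1 Å above the ring center.

Recompute it with CASSCF-GIAO, including every valence π electron and orbital. Failing that, add UHF-GIAO with unchanged geometry and basis, as it usually leans toward aromaticity. Keep any label on which UHF and UB3LYP agree. If they give modest values on opposite sides of zero, quote both and write "probably nonaromatic."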